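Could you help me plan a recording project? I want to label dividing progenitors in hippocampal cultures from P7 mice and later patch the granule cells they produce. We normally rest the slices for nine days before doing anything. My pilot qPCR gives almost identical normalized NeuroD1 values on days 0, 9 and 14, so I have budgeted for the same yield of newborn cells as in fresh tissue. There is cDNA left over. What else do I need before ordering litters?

Your values come from grinding up entire slices, so they sum NeuroD1 message from every cell that contains it. In vivo, the gene marks differentiating progenitors. In culture, the sum can remain at baseline for a fortnight even though granule cell output drops roughly tenfold in the first week. Continued expression in older neurons is one unproven explanation. Labeling on day 9 could therefore give you a small fraction of the cells you have budgeted for.

Here is what I would do.

1. Move labeling to the first day or two after cutting. This change will do the most for your yield.

2. Test the leftover cDNA for DCX, plus Hes5 if there is enough. In your next preparation, collect pools of four to six untreated slices at cutting and around days 1, 3, 7 and 15.

3. Express each result as 100 × 2^−(ΔCt − mean day 0 ΔCt), where ΔCt is target Ct minus reference Ct. Both genes should be down by about half on day 3 and eventually sit at 20–30%. These expectations rest on limited evidence, and they understate the cell loss.

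4. Base the animal order on a pilot cell count. Expose sister cultures to BrdU over days 0–2 or days 7–9, fix each set 14 days later, and count cells positive for both BrdU and Prox1 per dentate area. Stop using any transcript that misses a fall in these counts.

5. Include freshly dissected, age-matched hippocampus and an activated caspase-3 stain, to check whether maturation or progenitor death explains the fall.

If you try an anti-inflammatory drug to extend the labeling window, repeat the counts with it. Such drugs can make DCX disagree with cellular readouts.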